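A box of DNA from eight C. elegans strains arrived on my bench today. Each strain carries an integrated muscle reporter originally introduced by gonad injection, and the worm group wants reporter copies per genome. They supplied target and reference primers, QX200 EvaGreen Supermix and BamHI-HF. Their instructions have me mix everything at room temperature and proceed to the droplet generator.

Droplet counts arise when separate DNA molecules scatter among droplets, and the positive fraction is converted to a concentration. Copies joined on one molecule travel together. These worms probably carry long arrays, so I only count individual reporters if the enzyme separates them first. BamHI-HF can be nearly ineffective in this supermix at room temperature, which would make my estimates too low.

I don't know how widely that behavior holds, so I will try our own reagents. Once the map confirms cutting between reporters and outside both amplicons, I will set up paired 22 µL tubes with 1× supermix, 5.5 U of BamHI-HF and roughly 140 ng of worm DNA. After 15 minutes, one at ambient temperature and one at 37 °C, they go on a gel with undigested and buffer-digested controls.

I will adopt the temperature that gives the digested control's smear, or change enzymes if neither does. Finally, I will make sure warming leaves blanks unchanged and that one strain's count agrees with its predigested counterpart.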